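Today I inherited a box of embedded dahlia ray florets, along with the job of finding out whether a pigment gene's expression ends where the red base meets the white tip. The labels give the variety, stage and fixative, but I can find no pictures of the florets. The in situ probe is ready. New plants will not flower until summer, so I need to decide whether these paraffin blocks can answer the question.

My first thought was to wait for new flowers, since the alcohols must have removed a soluble pigment. But I haven't looked. In snapdragon, colour can last into wax sections and disappear only with dewaxing and later treatments. That evidence is qualitative and may not carry over to dahlia, so I'll cut a trial section across the boundary and inspect it unstained, wax intact.

If red sits in the expected layer and the tip is clear, each section carries its own reference. That beats matching a shrunken slice to a picture of a whole floret.

The essential job is to photograph every section before it touches xylene. I'll hold the camera settings constant, include veins, log positions and check the images while I can still retake them. After hybridization, with a sense control, I'll image the same fields, align by anatomy and mark the two boundaries separately.

I won't claim precision of a few cells without checking fresh tissue. If the colour is missing or smeared, I'll need summer's florets, photographed with landmarks.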